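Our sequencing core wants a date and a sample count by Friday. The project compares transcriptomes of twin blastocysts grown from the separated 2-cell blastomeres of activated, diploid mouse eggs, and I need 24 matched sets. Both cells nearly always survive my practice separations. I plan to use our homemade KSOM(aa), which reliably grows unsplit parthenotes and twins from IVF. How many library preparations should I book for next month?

Hold the booking until you have grown these particular twins. Combining parthenogenesis with splitting can largely defeat development in KSOM(aa), although either alone is tolerated and the cells survive separation. That evidence comes from a single laboratory, so check locally.

Begin with the commercial human IVF medium SAGE 1-Step, and test Global beside it, giving each about 25 split parthenotes from the same activations. After 72 hours, count sets with two blastocysts. Divide 24 by that fraction's lower confidence bound, allow for activation, splitting and collection losses, and then book your 48 libraries.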